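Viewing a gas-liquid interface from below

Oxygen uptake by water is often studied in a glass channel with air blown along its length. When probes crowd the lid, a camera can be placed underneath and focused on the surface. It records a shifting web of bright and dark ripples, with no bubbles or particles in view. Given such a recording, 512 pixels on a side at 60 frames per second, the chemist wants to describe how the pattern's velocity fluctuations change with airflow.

A Kanade-Lucas-Tomasi tracker locates each image patch again in the following frame. Small patches seem natural for a deforming surface, but one ripple is easily mistaken for another. Even the usual 31-pixel patch can make long false jumps, probably helped by coarse pyramid levels that bring distant lookalikes within reach. The velocity distribution then acquires excess variance and heavy tails.

The remedy is to widen the patch roughly fourfold, to 129 × 129 pixels, and reduce the pyramid to one level. Many ripples then constrain each nearby match. The forward-backward tolerance, which limits how far a point may miss its origin when tracked back, should be relaxed to about 8 pixels. The quarter pixel used for solids can remove most trajectories.

These values come from experience with only a few movies. Check them by overlaying tracks obtained with 31-, 65- and 129-pixel patches, noting spikes and surviving fractions. Large patches blur finer motion, overlapping patches are not independent, and the pattern's velocity need not equal that of the liquid.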